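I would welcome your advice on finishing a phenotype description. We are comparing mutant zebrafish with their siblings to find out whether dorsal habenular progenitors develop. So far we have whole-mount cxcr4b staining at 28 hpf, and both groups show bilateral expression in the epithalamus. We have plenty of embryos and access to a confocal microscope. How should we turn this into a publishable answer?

Bilateral staining at that age comes chiefly from the pineal, whose projection neurons express cxcr4b and lie in two groups between the future habenulae. The habenulae themselves are barely switching the gene on. Many normal embryos show nothing there, and others show a few cells on the left. A mutant with no habenular progenitors can thus look just like its siblings, and your present images leave the question open.

Here is how I would settle it. The first three steps matter most.

1. Collect new embryos at about 36 hpf, when habenular expression is normally strong. This assumes rearing near 28.5°C and is based on few embryos, so make sure essentially all your stage-matched siblings are positive. Give delayed mutants time to reach the same stage.
2. Separate the structures. Perform fluorescent cxcr4b in situ hybridisation with HuC/D antibody and a nuclear stain, and take optical sections from the dorsal side. Draw the pineal border, then record each habenula separately. Rely on position and shape, because neurons in either structure carry HuC/D.
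3. At 48 hpf, look for post-mitotic habenular neurons with brn3a, taking care to exclude the adjacent tectum.
4. Inspect cxcr4b in the retina, brn3a in the tectum and HuC/D in the pineal. If these remain, a technical failure or a general block to neurogenesis is unlikely. Some mutations do affect the pineal too.
5. For a partial loss, use the nuclei to decide whether the territory has shrunk or its cells express less. Assess pax6a, neurog1 and neurod4 within that same area, since their widespread expression can disguise a small gap.

Report an early progenitor defect if both habenular markers disappear. Intact cxcr4b at 36 hpf followed by diminished brn3a points to a later problem. You would need more stages and a cell-death assay before claiming failed specification. Keep the conclusion to the dorsal habenula, as the ventral one has different progenitors.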